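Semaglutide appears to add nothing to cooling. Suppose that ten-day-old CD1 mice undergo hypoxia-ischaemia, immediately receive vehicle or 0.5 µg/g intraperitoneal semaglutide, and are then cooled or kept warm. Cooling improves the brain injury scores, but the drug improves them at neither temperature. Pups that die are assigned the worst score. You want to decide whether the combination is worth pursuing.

Repeat the experiment with a single intraperitoneal dose of 0.25 µg/g semaglutide plus 2 mg/g oral glucose, given straight after the insult. Without cooling, this regimen prevents hypoglycaemia and gives protection similar to that of exendin-4. The 0.5 µg/g dose causes low blood glucose from the first half hour into the next day and fails to reduce injury scores, so it is a poor test of what the drug could add.

1. Give injured controls vehicle plus glucose at both temperatures.
2. Measure blood glucose in every arm 30 minutes, 2 hours and 24 hours after injection. The regimen is not established under cooling, so let those readings guide further glucose.
3. If treated pups run below their controls, first try less drug with additional glucose, and confirm correction. If both are equally low, review the injury procedure and feeding.
4. Tabulate deaths by arm and show survivors' scores separately, since maximum scores for dead pups can erase a benefit in the mean.

Judge the combination against cooling plus vehicle and glucose once the blood readings are normal.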